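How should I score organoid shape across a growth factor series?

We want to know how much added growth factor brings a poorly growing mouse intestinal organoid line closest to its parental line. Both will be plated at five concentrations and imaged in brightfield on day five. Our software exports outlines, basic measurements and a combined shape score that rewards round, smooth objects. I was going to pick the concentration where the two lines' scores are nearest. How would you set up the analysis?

Compare each basic measurement with the parental line's at the same concentration before you rank anything. A combined score can stand still while its ingredients move in ways that cancel.

Fungal pellets show how. In an inducible Aspergillus niger mutant grown in shake flasks, more inducer makes pellets bigger and less elongated, which is a partial recovery. Their solidity also falls, and the combined score, morphology number, stays flat. Ranking on solidity alone puts the doses backwards. Whether organoids do anything similar is an open question, which you can check on your own plates.

1. Confirm that the outlines follow single organoids, and correct any that include debris or neighbours.

2. Export diameter, area, aspect ratio (length divided by width) and solidity (area divided by the area of the convex outline). You need size separately because a pure shape score ignores uniform enlargement.

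3. Summarise by well, and plot each measurement against concentration for both lines, with the combined score beside them. Note which gaps close and which widen.

4. If aspect ratio and solidity go down together, hide the labels and view about 20 organoids per line and concentration. Healthy crypt buds lower solidity, but so can a disintegrating edge. Record whether each edge looks more or less like the parental line's.

5. Consider whether digital trimming makes sense. For pellets, a suggested check is to remove the fringe at one setting that spares the cores and remeasure solidity. A more parental fringe and a fall that disappears are read as outgrowth, while a worse fringe or a persistent fall is read as a defect. Buds are part of an organoid's body, so try it on parental images first and skip it if it cuts into normal structure.

6. Make a first ranking on closeness to the parental line in diameter and aspect ratio, allowing ties.

Take forward the best-ranked concentration whose images show no worsening of the edges, even if its combined score has not moved.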